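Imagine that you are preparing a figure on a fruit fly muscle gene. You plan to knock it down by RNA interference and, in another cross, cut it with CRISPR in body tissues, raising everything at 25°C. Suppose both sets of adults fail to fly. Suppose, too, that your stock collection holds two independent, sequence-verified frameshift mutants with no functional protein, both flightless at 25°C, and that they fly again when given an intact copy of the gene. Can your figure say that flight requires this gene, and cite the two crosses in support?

The detail that a fly geneticist goes straight to is those mutants flying again once the gene is restored. Let me explain why that matters so much.

There are occasions when you must distrust agreement between these two methods. Take the Drosophila gene pkm. Strong RNA interference leaves the adults stuck in their food, and so does CRISPR in body tissues. But germline nulls, the flies that inherit a disabled gene, do not get stuck. Anyone relying on the two reagents alone would announce a requirement for a gene that the animal manages without. When reagents are all you have, you wait for a null.

Now look at what you have in our example. There are two independent nulls, both verified by sequencing. They show the very defect you are studying, at the temperature you are using. And the rescue ties that defect to this gene. The requirement stands on those animals, so the matching crosses are reasonable support, and you can proceed in the ordinary way.

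Begin by setting up the two crosses beside driver-only controls, which carry the expression system without the targeting reagent. Keep the food and crowding alike, and hold everything at 25°C. Next, collect adults of the right genotypes, match them for age and sex, and let them recover fully from anesthesia. Then give each group the same flight test, with the scorer unaware of genotype, and record the fraction that fly from each replicate vial.

When you draw the figure, put the nulls and their rescue first, since they carry the claim. Put the knockdown and the tissue cutting next to them, each with its control, and state the temperature in the legend.

You have no mismatch to explain and no additional stocks to build. Go ahead and title the figure with the statement that this gene is required for flight.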